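A yeast geneticist would naturally assume that membrane anchors only hinder a two-hybrid test, which detects binding in the nucleus. Yet removing them can erase true pairings, possibly because the anchor region supplies a binding surface or holds the partners in place.

A biochemist might discard the anchor of Bcl-xL to simplify purification. The product folds well but can fail to inhibit its calcium channel, perhaps because it no longer gathers at the membrane. Both shortcuts turn missing context into a false negative.

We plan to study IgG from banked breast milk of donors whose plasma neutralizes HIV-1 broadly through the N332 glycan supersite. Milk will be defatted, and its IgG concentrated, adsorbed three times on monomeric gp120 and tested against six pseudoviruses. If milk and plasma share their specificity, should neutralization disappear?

An incomplete target is being used here too, so binding may be underestimated.

| Intact form | Substitute | Possible mistake |
|---|---|---|
| Anchored pair | Soluble domains | "They don't bind." |
| Whole Bcl-xL | Anchorless protein | "It doesn't inhibit." |
| Env trimer | gp120 | "Milk targets another site." |

Neutralization might persist even with shared specificity. Among broad N332-dependent plasmas, up to about half resist depletion, possibly because of trimer preference or, unlike the anchor cases, different glycans. Labs disagree about plasma, and the extension to milk needs checking.

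Surviving activity cannot exclude N332. Whatever the beads remove, test unadsorbed milk IgG against single and double supersite glycan knockouts, looking for more than twofold losses in over three backgrounds.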